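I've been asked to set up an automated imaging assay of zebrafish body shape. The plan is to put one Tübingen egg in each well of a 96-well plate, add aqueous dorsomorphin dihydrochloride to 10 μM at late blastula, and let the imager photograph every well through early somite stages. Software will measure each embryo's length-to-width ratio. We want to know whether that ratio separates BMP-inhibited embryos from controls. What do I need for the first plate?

Loading eggs straight into wells means dosing them inside their chorions, and that matters more than any camera setting. With this formulation, dose and timing, dechorionated embryos become moderately dorsalized, while intact ones respond far less. I'm surer of the first half of that than the second, but I can't evaluate a shape measurement on embryos that may barely change shape. I could end up blaming the software for a weak treatment.

The chorion may restrict access, or removing it may sensitize the embryo. Dosing after removal works either way, so I'll build the plate around that.

1. I'll dissolve the salt in water at 10 mM and freeze aliquots at −80°C.
2. I'll line the wells with a thin layer of agarose to protect the bare embryos.
3. I'll dechorionate one clutch before late blastula, using a single method, and only then assign embryos to drug or control. I'll transfer them with a fire-polished pipette and keep them submerged.
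4. At late blastula, I'll add 100 μL of 20 μM drug to wells holding 100 μL of medium, giving 10 μM. The 20 μM solution takes 20 μL of stock in 10 mL of medium. Controls get medium prepared with 20 μL of water instead. The solutions stay on throughout imaging.
5. At 85% epiboly, I'll fix some embryos from each group for in situs. I'm looking for strong aldh1a2 reaching towards the ventral midline and loss of ventral cyp26a1, disregarding its marginal and anterior neurectoderm expression.
6. I'll measure elongation in the rest at early somite stages.

If we later want intact eggs for faster loading, I'll split a clutch into intact and dechorionated groups, each with drug or water. Switching would require clear, equal elongation and one-day tail defects in both drug groups, with normal controls. The first plate gets dechorionated embryos.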